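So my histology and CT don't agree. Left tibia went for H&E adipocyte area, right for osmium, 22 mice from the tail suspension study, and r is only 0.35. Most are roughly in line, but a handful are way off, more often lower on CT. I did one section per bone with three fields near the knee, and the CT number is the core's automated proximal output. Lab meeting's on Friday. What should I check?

Start with the CT slices from the discordant mice. A few large misses, mostly low on CT, make me suspect a misplaced automated region or incomplete staining, on top of noisy histology. View them beside their H&E sections and a few well-behaved bones, checking these in order:

- The regions may not match. Ask the core for contour and threshold overlays, since growth plate detection can fail in decalcified bone and fat varies steeply near the knee. If it is off, redo all 22 blind, matching the histology region.
- Osmium may not have penetrated. Look for stained edges with an empty center, or abrupt loss of signal where H&E shows plenty of fat. Lowering the threshold won't rescue those bones, so rely on histology.
- Bones may have been damaged or stored differently. Look for cracks, missing proximal ends and ethanol exposure, and see whether the outliers share a batch, dissector, or storage and shipping history. A split proximal cortex can leak marrow and read low even with good distal staining. Automated contours can bridge the gap, so check the raw slices with contrast set to show the faint cortex, and use proximal values only from intact bones.
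- Three fields from one section may miss or exaggerate patchy fat. If the CT looks clean, this becomes my best bet. Measure the whole metaphyseal marrow on your existing slides, then add three or four levels at least 50 to 100 µm apart.
- Bones reading high on CT may include fat outside the cortex or residual mineral, which needs contouring out.

Also make sure you are comparing adipocyte area per marrow area with fat volume per marrow volume, rather than absolute volume. With 22 mice, an r of 0.35 has a 95% interval of roughly -0.1 to 0.7, and a narrow range of fat values will keep it low even when both methods work.

For Friday, bring the scatterplot colored by group, images of two or three outliers, and the suspension effect by each method separately. Agreement on that effect matters most. Exclude bones only for a visible technical fault, applying the same rule to all, and show the results both ways.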